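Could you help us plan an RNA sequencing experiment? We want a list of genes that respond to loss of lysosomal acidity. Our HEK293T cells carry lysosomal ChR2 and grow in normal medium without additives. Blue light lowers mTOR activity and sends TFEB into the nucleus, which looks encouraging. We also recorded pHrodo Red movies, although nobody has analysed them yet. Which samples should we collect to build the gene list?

Analyse those movies first, remembering that brighter pHrodo means more acid. With V-ATPase running, ChR2 initially acidifies lysosomes despite conducting protons. Alkalinisation requires pump blockade. Your mTOR and TFEB responses therefore do not demonstrate lost acidity, and your gene list could be mislabelled.

Instead, collect cells expressing the lysosomal chloride pump NpHR3.0, stimulated at 594 nm, alongside dark and illuminated opsin-free controls. Confirm lysosomal pHluorin brightening through to harvest, since the shift's duration is unknown. Whether NpHR3.0 moves TFEB is also unsettled, and some genes may respond to chloride or voltage.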